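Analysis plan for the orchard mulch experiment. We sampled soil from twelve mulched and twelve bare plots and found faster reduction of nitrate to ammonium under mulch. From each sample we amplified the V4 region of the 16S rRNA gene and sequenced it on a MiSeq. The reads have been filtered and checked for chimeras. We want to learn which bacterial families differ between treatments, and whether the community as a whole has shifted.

We will classify against ordinary organismal lineages. Those labels cause trouble when the sequenced gene has a history at odds with taxonomy. With nrfA, a marker for nitrate reduction to ammonium, one gene clade can span several phyla, so a classifier's votes scatter and many OTUs are named only as Bacteria. The remedy there is to prefix every reference rank with its gene clade.

Although we are interested in that same process, our amplicon is 16S rRNA. The reference taxonomy is largely built on this gene's tree, so similar sequences already carry similar labels, and prefixes would add little.

1. Align the reads and cluster them at 97% similarity with mothur's default method, OptiClust.
2. Classify OTU representatives against the unmodified SILVA reference, using the customary bootstrap cutoff of 80.
3. Sum counts by family and test for treatment differences, correcting for multiple comparisons.
4. Rarefy the full OTU table and compare treatments by PERMANOVA on Bray-Curtis distances.

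We will report each OTU at its deepest supported rank, without inferring from its name alone that it produces ammonium.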